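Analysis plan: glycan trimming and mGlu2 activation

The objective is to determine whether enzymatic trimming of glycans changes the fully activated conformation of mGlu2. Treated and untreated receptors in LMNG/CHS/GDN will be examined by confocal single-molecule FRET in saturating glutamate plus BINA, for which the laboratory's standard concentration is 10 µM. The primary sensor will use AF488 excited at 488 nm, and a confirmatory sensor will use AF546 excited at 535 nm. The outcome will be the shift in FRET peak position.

**Dosing.** AF488 samples will receive 1 µM BINA, and AF546 samples will retain 10 µM. All will contain 10 mM glutamate.

**Rationale.** BINA addition increases fluorescent background in this preparation under 488 nm excitation, a finding that rests on practical use and has not been quantified. Applying the standard dose throughout would therefore compromise burst detection for the primary sensor. At 1 µM, bursts are resolved from background, and the modulator still supports full Venus flytrap reorientation with saturating full agonist.

**Burst selection.** AF488 events will qualify with at least 40 photons, a maximum interphoton time of 0.16 ms and a stoichiometry from 0.3 to 0.7. Treated and untreated samples will share these criteria.

**Comparison.** Peaks will be fitted separately for each sensor and preparation. Any figure showing both sensors will state that their BINA doses differ. The primary result will be the treated-minus-untreated peak position for AF488 at 1 µM BINA, with the AF546 difference at 10 µM reported beside it.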